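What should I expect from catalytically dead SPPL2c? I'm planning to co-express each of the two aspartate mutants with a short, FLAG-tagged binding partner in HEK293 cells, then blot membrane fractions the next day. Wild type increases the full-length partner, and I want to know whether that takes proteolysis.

Your test assumes that each mutation breaks only one thing. Where functions rely on common machinery, several fail together, and the whole loss gets charged to one. Deleting the Legionella export adaptor IcmS, for instance, also destabilizes a core secretion component in stationary phase, so even cargo that doesn't need the adaptor seems to.

Your mutants may well both give vector-like levels, whether or not cleavage matters. SPPL2c's aspartates can also help it hold and protect an uncut partner, so you could end up reporting proteolysis where there is only shelter.

Add a PAL-motif mutant, which keeps both aspartates, and confirm that it cannot cleave a known substrate. Compare binding across constructs by co-IP, corrected for partner recovery, since the evidence that PAL mutation spares protection comes from just one pair. If it keeps the increase while the aspartate mutants lose both increase and binding, favor protective binding.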